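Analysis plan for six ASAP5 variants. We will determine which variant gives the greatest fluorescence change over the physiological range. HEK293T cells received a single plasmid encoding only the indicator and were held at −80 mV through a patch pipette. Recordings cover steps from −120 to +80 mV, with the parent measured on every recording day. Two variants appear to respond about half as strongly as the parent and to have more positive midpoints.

A hasty ranking by raw intensity change would mistake high expression for high sensitivity, so we will subtract background and normalize each cell to −120 mV.

Small responses with positive midpoints would need further controls if Kir2.1 had been coexpressed, because that channel alters ASAP-type sensors to a degree that differs among mutants. Here the indicator is the only introduced protein and the pipette sets the voltage. We will therefore attribute reproducible differences to the variants and use the standard analysis.

After routine checks of seal, series resistance, bleaching and membrane localization, we will fit each cell with F(V) = Fmax − A/(1 + exp(−(V − Vh)/k)). We will report amplitude A, midpoint Vh and slope factor k, withholding fitted parameters for nearly flat curves. Variants will be ranked by the size of their fractional change between −80 and +40 mV, with confidence intervals that account for recording day. If the two weak variants remain weak after these checks, they will be dropped.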